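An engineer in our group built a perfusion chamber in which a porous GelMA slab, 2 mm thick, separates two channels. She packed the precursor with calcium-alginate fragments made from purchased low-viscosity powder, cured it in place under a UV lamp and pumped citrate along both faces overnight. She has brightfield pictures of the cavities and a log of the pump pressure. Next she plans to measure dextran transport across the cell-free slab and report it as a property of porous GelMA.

The reported value might actually describe GelMA with alginate solution in its cavities, which brightfield cannot reliably distinguish from buffer. Flowing citrate carries off calcium, but the polymer must still diffuse through the gel. Purchased chains can be about 170 kDa and resist days of washing, probably because the network restrains them.

She should rebuild with alginate reduced to roughly 16 kDa. Three days of covered stirring at 80 °C, at 20 mg/mL in water, does the shortening. The product is dialyzed against water with a 3.5 kDa cutoff, freeze-dried and made into fragments. After curing, she should supply 55 mM sodium citrate in PBS at 37 °C for 48 hours, then flush.

That duration suits small 1 mm discs, and experience elsewhere is mixed, so her thicker slab needs its own check. She should load spare chambers with fluorescein-labeled alginate, one degraded and one not, and image mid-depth before and after washing. If the degraded material persists, she should wash longer and check its size by gel permeation chromatography. Pore interconnection must be tested separately.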